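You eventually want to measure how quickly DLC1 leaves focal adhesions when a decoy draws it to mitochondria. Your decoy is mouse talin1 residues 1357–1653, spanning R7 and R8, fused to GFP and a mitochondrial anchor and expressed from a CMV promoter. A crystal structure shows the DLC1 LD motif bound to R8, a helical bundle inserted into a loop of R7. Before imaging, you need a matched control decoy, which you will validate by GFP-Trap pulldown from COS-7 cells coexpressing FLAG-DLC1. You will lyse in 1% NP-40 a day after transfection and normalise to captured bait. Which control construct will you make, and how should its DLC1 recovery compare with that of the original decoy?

Your decoy has two jobs to separate: R8 captures DLC1, while everything else loads the mitochondria with protein and brings along R7 partners such as KANK. The control should keep the second and lose the first, and the structure suggests either reversing charges on the binding face or removing R8.

The amounts matter here. LD motifs generally bind in the micromolar range, and a CMV-driven decoy could reach several micromolar across the cell. Packed into a thin shell around mitochondria, its local concentration could be a hundred times higher. A surface mutation that weakens binding tenfold might therefore still recruit some DLC1.

The pulldown could hide that residue of activity. Lysis dilutes the cell contents roughly a hundredfold, and weak complexes come apart in seconds while washes take minutes. Rebinding on densely loaded beads should preserve some signal with the original decoy, but a weakened mutant could look dead and still work in cells. That favours removing the site altogether.

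Would deletion wreck R7? It seems unlikely, because R8 is an insertion whose ends lie close together, so a short linker can close the loop. Losing about 13 kilodaltons should hardly affect targeting, and normalising to captured bait handles modest expression differences. Endogenous talin is unlikely to bridge DLC1 to the control, since your fragment lacks the dimerisation helix. You will also lose other R8 partners, including RIAM and paxillin, so the comparison will report R8-dependent effects.

I would make the same GFP and anchor fusion with R8, approximately residues 1461 to 1580, replaced by a short flexible linker. I expect its DLC1 recovery per unit bait to fall well below the original's, close to background. Include anchored GFP alone to define that background, and keep washes brief and cold. I am fairly confident of the direction, though less sure how strong the original decoy's band will be.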